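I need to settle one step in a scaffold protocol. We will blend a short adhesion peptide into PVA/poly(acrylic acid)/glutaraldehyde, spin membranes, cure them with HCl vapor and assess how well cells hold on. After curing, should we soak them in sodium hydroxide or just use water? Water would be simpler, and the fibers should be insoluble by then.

Choose sodium hydroxide. Even insoluble fibers lose their blended peptide to water over a day, and cells then bunch up or fall off. Alkali keeps it there, though we don't know how.

Go straight from curing to 1 M NaOH for 12 hours at room temperature, then exchange culture medium until its pH stops drifting from normal. Let cells attach for a few hours, shake for 10 minutes at 50 rpm, and count. Confirm that attachment exceeds that on both water-soaked peptide membranes and NaOH-treated plain PVA, then make this your routine.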